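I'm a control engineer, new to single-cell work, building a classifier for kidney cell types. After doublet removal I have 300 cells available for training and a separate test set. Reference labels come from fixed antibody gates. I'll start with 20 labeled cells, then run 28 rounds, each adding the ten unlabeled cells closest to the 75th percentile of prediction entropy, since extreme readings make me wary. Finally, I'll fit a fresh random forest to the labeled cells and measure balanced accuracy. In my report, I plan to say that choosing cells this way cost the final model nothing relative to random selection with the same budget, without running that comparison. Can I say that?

Ordinarily that claim would need a comparison, because sampling near the 75th percentile of entropy could skip informative cells or underrepresent rare types. But let me count your budget first. You start with 20 cells and add 28 batches of ten, giving 300, which is the entire training pool. Random selection without replacement with the same budget ends with exactly the same cells.

Could the route still leave a trace? It could if labels depended on the order of inspection, but fixed antibody gates give each cell the same label whenever it is chosen. It could also if the model carried anything over between rounds, but you fit a fresh forest. Imperfect gates, class imbalance and missed doublets may affect balanced accuracy, yet they affect both strategies equally, and the test set is the same for both.

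That leaves the forest's own randomness. Different seeds or row orders can change the bootstrap samples and shift the score slightly, but that is fitting noise and favors neither strategy. With the same settings and seed, and rows sorted by cell identifier, you would get the same model.

So yes, you can say it without running the comparison, and this follows with certainty from the design you describe. Give the reason alongside the claim, so nobody takes it as evidence that the selection rule is efficient at smaller budgets. You could write, "Because the budget exhausted all 300 training cells, entropy-based and random selection yield the same final training set, so the selection rule has no effect on the final model's expected balanced accuracy."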